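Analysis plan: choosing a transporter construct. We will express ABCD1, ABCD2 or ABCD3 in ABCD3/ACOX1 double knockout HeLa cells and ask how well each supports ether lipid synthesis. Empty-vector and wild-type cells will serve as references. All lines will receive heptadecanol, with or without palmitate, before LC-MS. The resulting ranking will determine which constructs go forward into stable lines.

Constructs will be ranked twice, on PE(O-39:7) and on PC(O-37:4). Each signal will be normalized to its class standard and protein, then corrected by subtracting the vehicle value without heptadecanol. Each line will be compared across treatments, with empty vector, and with both wild-type conditions.

A single score could hide recovery, because ABCD3 re-expression in this background restores PE more than PC even without palmitate. Palmitate appears to raise both classes in these transgene-expressing cells. In wild-type HeLa, however, it depresses labeled PC strongly and PE slightly, and in HSD17B4 knockouts it nearly normalizes PE with no change in PC. We will therefore not declare a construct ineffective, or the pathway inhibited, from PC alone.

Is this certain to identify the best transporter overall? No. It can be relied on to show which marker each construct restores, but PE is not established as the better gauge of total synthesis, and low PC may be a real deficit. We will advance the leader in each ranking and describe any PE-only recovery as ether PE rescue.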